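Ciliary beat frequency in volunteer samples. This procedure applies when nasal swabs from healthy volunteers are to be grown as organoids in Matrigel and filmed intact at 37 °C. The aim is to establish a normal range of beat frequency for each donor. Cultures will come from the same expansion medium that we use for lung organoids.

1. Inspect after ten days' expansion. Nasal organoids are mostly solid, and those remaining solid barely beat, conceivably because cilia need a lumen.
2. Give half the wells four days in growth-factor-free Advanced DMEM/F-12 to enlarge lumens, then 6–10 days in PneumaCult-ALI plus 10 µM DAPT. This produces dense beating cilia.
3. Switch the remainder directly, since that may suffice and outcomes vary from lab to lab.
4. Score every organoid for beating 10 and 14 days after expansion, because selected examples hide poor yields.
5. Retain pretreatment where it clearly increases the beating fraction, and otherwise omit it.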